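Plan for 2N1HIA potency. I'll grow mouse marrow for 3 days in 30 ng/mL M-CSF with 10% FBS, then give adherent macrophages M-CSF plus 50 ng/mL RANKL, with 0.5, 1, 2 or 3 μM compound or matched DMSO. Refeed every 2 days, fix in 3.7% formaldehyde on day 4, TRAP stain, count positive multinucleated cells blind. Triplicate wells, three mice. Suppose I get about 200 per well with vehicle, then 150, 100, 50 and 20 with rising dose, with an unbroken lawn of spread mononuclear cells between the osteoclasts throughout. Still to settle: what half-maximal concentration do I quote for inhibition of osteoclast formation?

The compound passes from DMSO stock into medium containing 10% serum, where some may bind protein or degrade between feeds. Free exposure could therefore be below the added dose. Refeeding limits depletion, and these losses do not invalidate a nominal potency quoted with its culture conditions.

The precursors must then survive, become TRAP positive and fuse to be counted. Death or detachment could mimic inhibition, but cell loss sufficient to explain a 50 to 90% reduction should visibly thin the culture. An unbroken lawn of spread cells argues strongly against that. Counts could also fall if osteoclasts merged into fewer giant cells, but a tenfold reduction by that route would produce conspicuous sheets. The persistent mononuclear lawn fits cells remaining unfused.

The counts correspond to 75, 50, 25 and 10% of vehicle at 0.5, 1, 2 and 3 μM, so the midpoint is directly observed and well bracketed. The value to quote is an IC50 of about 1 μM, nominal, for formation of TRAP-positive multinucleated cells after four days in 50 ng/mL RANKL and 10% FBS, with uncertainty taken from separate fits for the three mice.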